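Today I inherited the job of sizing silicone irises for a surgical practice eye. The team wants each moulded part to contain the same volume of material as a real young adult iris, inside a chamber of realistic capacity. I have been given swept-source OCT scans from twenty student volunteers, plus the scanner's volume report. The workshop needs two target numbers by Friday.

I should correct the iris outlines before sending any numbers. The scanner tends to lose the root behind pigment and confuse the pupil edge with the lens, so copying its report could leave our parts up to about a tenth short of material. The chamber worries me less, as its excess is usually near 1%.

On each slice I will first push the root out to the ciliary body junction, then restore the pupil edge and posterior pigment layer. I will also reset the angle apex and lens front, and get a labmate to check everything.

Then I need V ≈ (π/N) Σ(A × r), taking area times centroid distance from the axis for both halves of all N evenly spaced slices. If the iris drops, or the chamber moves more than a few percent, I will question my tracing.

Simply adding 3-3.5 µL is tempting, but that allowance is supported only for older eyes and particular software. If time runs short, I will retrace several students and use their average gain to estimate the rest.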